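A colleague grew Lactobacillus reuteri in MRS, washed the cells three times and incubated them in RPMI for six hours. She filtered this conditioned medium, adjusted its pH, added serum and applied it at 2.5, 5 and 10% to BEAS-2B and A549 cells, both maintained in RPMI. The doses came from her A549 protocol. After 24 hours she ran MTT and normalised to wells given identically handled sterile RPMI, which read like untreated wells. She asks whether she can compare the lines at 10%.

A hasty verdict would wrongly reject her top dose because it was borrowed from another line. That objection belongs to supernatants that still consist of MRS. A few percent of that broth can cost BEAS-2B half its MTT signal while a hardier line barely responds, and normalising to such injured controls is unreliable. In that case she would need dilutions reaching well under 1% and a broth level acceptable to both lines.

Her bacteria, however, were washed and transferred to RPMI before she collected anything. The liquid carrying their products is the cells' own medium, and her healthy sterile controls agree with that. She has no reason to titrate MRS or discard the 10% wells.

She should proceed as intended. After subtracting blanks, she should divide each treated reading by its matched RPMI control and multiply by 100. She can then average technical replicates and estimate the difference between lines at 10%, with a confidence interval across independent preparations, showing the lower doses alongside. A reduction can be attributed to bacterial conditioning of the medium.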